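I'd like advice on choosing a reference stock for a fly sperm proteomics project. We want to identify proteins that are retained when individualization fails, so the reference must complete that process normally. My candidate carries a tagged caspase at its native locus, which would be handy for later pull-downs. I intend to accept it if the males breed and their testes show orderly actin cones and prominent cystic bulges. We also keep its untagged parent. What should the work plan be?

Validate the reference before collecting protein, since retained cytoplasm there could mask the differences you want. Your acceptance tests can all be passed with roughly half the cysts defective. Only one mutant is known to do this, and nobody knows how common it is.

Compare tagged males with matched untagged males by electron microscopy. Count mature cysts with missing individual membranes, then separately count those with leftover cytoplasm. Without those counts, you can claim only fertility and normal-looking cones. If either fault is clearly raised, choose another reference. Otherwise, record the counts as showing no large defect and proceed.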